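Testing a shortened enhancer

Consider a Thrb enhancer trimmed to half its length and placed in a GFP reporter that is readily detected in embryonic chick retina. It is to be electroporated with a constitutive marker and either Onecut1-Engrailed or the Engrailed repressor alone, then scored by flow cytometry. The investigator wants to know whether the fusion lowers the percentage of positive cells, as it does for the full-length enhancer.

The repressor-only control is sufficient here. Unrelated reference enhancers become necessary when an increase is to be called specific, because this fusion raises several reporters, including bipolar Chx10, about 2- to 4-fold. The present question concerns a decrease, which the direct comparison can establish whatever causes that broad rise. Using replicate retinas, divide the mean percentage of marker-positive cells expressing GFP with the fusion by the mean with the repressor alone. If the confidence interval lies wholly below 1, conclude that the fusion lowers the shortened enhancer's activity.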